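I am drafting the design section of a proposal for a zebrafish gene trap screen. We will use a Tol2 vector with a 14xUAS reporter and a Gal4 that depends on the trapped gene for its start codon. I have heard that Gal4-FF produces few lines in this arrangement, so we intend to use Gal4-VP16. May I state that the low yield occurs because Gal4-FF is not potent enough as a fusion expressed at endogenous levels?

You can offer that only as a candidate explanation. State firmly that Gal4-FF gives dimmer injected embryos and far fewer lines in this design. Inadequate reporter activation is the likely reason, but that could reflect low potency, unstable fusions or a flaw in the construct. Your choice stands on the yield alone, and bright Gal4-VP16 lines can be free of visible larval abnormalities.

Keep your design and write, "We will use Gal4-VP16 because Gal4-FF recovers at best a third as many lines in this vector, most likely owing to insufficient reporter activation."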